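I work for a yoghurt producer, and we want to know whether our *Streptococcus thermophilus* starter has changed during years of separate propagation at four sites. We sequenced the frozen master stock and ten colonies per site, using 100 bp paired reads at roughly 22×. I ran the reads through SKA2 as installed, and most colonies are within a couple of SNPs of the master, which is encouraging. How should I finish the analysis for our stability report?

Recall the SNPs before declaring the starter stable, because the software's error filter could have produced that similarity. With your reads and k=31, k-mer coverage cannot exceed 22 × (100−31+1)/100, or about 15. Rejecting k-mers with any base below Q20 lowers it further. Many genuine sites then fail the default minimum count of 5, and an alignment across colonies may lose more than half the mutations.

1. Fit the counts with `ska cov`, using the same k as your build. Include the master and the least-covered colonies.
2. Find the valley separating rare error k-mers from the main peak. This is a more sensitive cutoff than the automatic suggestion and will probably be near 3.
3. Return to the reads and supply that value to `ska build --min-count`.
4. Confirm with `ska nk` that split k-mer totals approximate genome length.
5. Recalculate distances, examine missing sites, and try nearby cutoffs, since the loss in real starter cultures is uncertain.

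Sequence deeper if the verdict changes. Record depth and cutoff, and allow for around 10% missed SNPs and an occasional false call.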